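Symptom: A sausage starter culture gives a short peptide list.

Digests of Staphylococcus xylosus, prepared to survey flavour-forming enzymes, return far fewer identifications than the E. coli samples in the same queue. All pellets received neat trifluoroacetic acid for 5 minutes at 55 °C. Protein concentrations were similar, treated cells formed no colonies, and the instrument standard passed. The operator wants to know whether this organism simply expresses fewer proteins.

Possible cause: Suspect extraction before biology. In the related S. aureus, this treatment can cut peptide identifications to roughly a third despite complete killing and ordinary protein yields. Support for that estimate is limited, so test S. xylosus directly. E. coli cannot serve as its control.

Test: Take six equal portions of one culture. Process half as before. Suspend the others in buffered 8 M urea, without heating, and bead-beat with 0.1 mm silica for three 45-second rounds at 6.5 m/s, with 90-second breaks. Clarify, then give all six the same SP3 cleanup and digestion. Use equal peptide injections and identical acquisition. Search without match-between-runs, which would fill in the gaps you are looking for.

Remedy: Change to bead-beating if it gives clearly more fully cleaved peptides and more proteins with at least two peptides, with acceptable precision. If depth is similar, retain the acid and examine digestion and the search database.

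Caution: Hotter acid may not help, and exceeding 2 minutes at 85 °C causes substantial hydrolysis. After any modification, an unspecific search should show that about 94% or more of peptides remain tryptic.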